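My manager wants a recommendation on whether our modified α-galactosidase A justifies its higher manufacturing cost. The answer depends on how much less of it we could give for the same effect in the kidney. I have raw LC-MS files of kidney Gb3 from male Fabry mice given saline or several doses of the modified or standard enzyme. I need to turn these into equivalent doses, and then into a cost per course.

The costing depends on which Gb3 I put on the dose curves. Hydroxylated species barely respond, so totals may level off around half of saline and make a better enzyme look ordinary. I will extract species with zero, one and two extra hydroxyls, normalize to internal standard and protein, and total each class per mouse. Then I will price the doses that lower non-hydroxylated Gb3 equally, within the range above baseline. The two hydroxylated classes get their own plots, both to check this thinly documented resistance and to show my manager what remains stored.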